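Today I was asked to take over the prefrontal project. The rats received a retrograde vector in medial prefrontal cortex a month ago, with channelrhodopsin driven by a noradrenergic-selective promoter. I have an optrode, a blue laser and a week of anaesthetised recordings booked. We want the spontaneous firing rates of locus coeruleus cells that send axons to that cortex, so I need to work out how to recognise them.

The decision that matters most is what counts as a response. I would ordinarily want an immediate spike after a flash, but these cells charge slowly and retrograde expression is weak. Treating the membrane as passive, latency = −τ ln(1 − ΔV/(IR)). For a 36 ms time constant, 220 MΩ resistance and 10 mV to threshold, 300 pA takes 6 ms and 60 pA takes 50 ms. A timing cutoff would thus select for expression strength and cost me perhaps a third to a half of the excited units. So would filing them as uncertain.

Could slow responses be synaptic? Probably not, since stimulating these neurons seems to quieten untransduced neighbours. Long pulses will decide, then. I will pilot the repeats, gaps and threshold below, then fix them.

1. I will search with light to catch silent cells, take two minutes of baseline, and look for broad spikes and a burst then pause after contralateral hindpaw pinch.
2. I will give ten to twenty 1 s pulses at about 20 mW, 15–20 s apart, waiting longer if recovery lags.
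3. I will tag units whose counts consistently exceed those in the preceding second (paired permutation test, p < 0.01) and whose evoked and spontaneous waveforms match.
4. Unaffected or inhibited units will be untagged if nearby responses prove that light arrived, though they may still project to cortex. Only poor isolation, inconsistency or doubtful illumination will count as ambiguous.
5. I will run twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart, reporting latency, jitter and spike probability without withdrawing any tags.

All this requires opsin confined to dopamine β-hydroxylase-positive cells, or strict timing applies again. I also need opsin-free controls for artefacts. The supporting evidence is limited and other groups' findings are mixed, so I will check that it holds in our rats with collision tests from cortex.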